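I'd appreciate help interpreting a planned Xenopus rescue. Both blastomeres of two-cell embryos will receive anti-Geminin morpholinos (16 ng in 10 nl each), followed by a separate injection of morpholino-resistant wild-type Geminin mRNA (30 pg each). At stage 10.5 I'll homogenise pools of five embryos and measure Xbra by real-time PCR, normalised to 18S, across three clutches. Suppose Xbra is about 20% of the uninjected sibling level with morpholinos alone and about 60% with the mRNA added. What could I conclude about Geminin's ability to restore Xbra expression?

I picture myself as a future marginal zone cell. The small, uncharged morpholino diffuses readily, so I almost certainly inherit it. The much larger mRNA arrives separately and stays nearer its injection site, while cleavages roughly every half hour wall me off. If I miss out, my Geminin dwindles, replication control fails, and I probably arrest around the midblastula transition, making little Xbra. I still contribute my largely maternal 18S to the homogenate.

Could that matter enough? If half the Xbra territory recovered completely and half stayed at 20%, the pool would read exactly 60%. Such coverage is quite plausible, and the number is indistinguishable from every cell recovering partway.

If I sat beside the injection site, excess Geminin might instead suppress my mesodermal programme, although at 30 pg I suspect this matters less.

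I would conclude that Geminin restores Xbra substantially, but that 60% probably understates recovery in cells that receive enough mRNA. It does not show that Geminin can only partly rescue. I would mix a lineage tracer mRNA with the rescue mRNA, target the marginal zone, and perform Xbra in situ hybridisation, expecting near-normal expression in labelled patches and gaps elsewhere.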